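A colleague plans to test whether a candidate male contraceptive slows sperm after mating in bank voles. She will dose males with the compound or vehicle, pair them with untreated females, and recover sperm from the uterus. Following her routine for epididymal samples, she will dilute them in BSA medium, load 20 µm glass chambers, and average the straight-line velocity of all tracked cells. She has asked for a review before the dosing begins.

Before dosing any animals, she should find a surface on which fresh uterine vole sperm are visibly swimming free. Her experience with epididymal samples cannot settle this. In mice, albumin leaves few epididymal sperm stuck to glass, whereas most fresh sperm from the uterus are caught by the head. Accessory gland secretions might change the charge on the cells, or uterine fluid carried into the sample might make them adhere.

Should voles share this behaviour, her endpoint would mix swimming with stickiness. A caught cell makes almost no headway, so a sample with half its cells caught reads at about half its free speed. A compound that changed adhesion could then appear to change motility. Telling the software to ignore those cells would limit the answer to the remainder.

I recommend the following preparation.

1. Dissolve agarose at 0.5% (w/v) in purified water, coat both the slides and the coverslips, and allow overnight drying. This is a practical way to track ejaculated mouse sperm, and is worth trying in voles.
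2. Make coated chambers with the same 20 µm depth as her regular ones.
3. Collect a fresh uterine sample in her regular medium and put a portion in each type of chamber straight away. An aged sample could understate the problem, as mouse sperm grow less sticky in capacitating conditions.
4. Examine about 200 motile sperm per surface. Record how many have a pinned head and a beating tail, including those pinned intermittently, to see how much attachment remains on the coating.
5. Verify that the coating leaves the tails just as active.
6. Keep one surface and depth for compound and vehicle groups, and tabulate attached fractions next to velocities.

She should start dosing once a surface shows little attachment with normal beating, and use the coated chambers throughout if they meet that standard.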